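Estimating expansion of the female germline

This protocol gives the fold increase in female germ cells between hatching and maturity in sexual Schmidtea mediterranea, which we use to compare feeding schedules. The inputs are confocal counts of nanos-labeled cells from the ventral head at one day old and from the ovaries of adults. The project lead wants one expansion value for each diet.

Dividing the adult count by the raw hatchling count would understate expansion about 2.5-fold. Some 60% of that starting population has no piwi-1 and is likely somatic, whereas most nanos cells in adult ovaries are germline. Hatchling testis regions do not share the problem.

1. Probe day-old animals for nanos and piwi-1 with a DAPI counterstain. Either probe alone includes unwanted cells.
2. Verify piwi-1 in nearby neoblasts and dorsolateral nanos cells, since poor detection would shrink the baseline falsely.
3. Take as the baseline only cells with both signals around one nucleus in an optical slice. This step matters most, because it removes the inflated denominator. A klf4l baseline would omit nearly half the founders and exaggerate expansion.
4. If restaining is impossible, multiply the day-one female count by 0.4 and mark it as estimated. This factor has little replication, so verify it in age-matched animals when you can.
5. Divide the mean adult count by the mean corrected baseline. Do not scale adults by 0.4, and score only within ovaries, because yolk progenitors carry the same markers.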